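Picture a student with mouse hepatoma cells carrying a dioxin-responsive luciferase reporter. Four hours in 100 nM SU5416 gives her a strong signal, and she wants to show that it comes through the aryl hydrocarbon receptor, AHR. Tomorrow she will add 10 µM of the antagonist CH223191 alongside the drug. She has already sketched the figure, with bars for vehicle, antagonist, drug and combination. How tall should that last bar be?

Draw it almost as tall as the drug's own bar. A hundredfold excess sounds decisive, but CH223191 blocks some ligands much better than others, and potent SU5416 largely escapes it while still acting through AHR. So she should titrate the antagonist against her drug, with 1 nM TCDD alongside to show that blockade works. To establish dependence, she should compare AHR-deficient cells with receptor-restored cells, expecting induction only in the latter. The evidence for this escape is thin and labs disagree, so run that titration in your own cells too.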